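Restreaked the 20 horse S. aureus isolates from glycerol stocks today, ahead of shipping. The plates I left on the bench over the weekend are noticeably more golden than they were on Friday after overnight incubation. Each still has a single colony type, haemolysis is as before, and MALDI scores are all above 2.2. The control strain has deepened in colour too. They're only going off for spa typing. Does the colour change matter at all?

No, it doesn't matter. The golden pigment, staphyloxanthin, keeps building up after growth slows, and a couple of days at room temperature brings it out nicely. Your control has done the same, and the uniform colonies, unchanged haemolysis and good MALDI scores give no reason to suspect contamination. Spa typing reads the repeat region of the protein A gene, which pigment production doesn't affect, so go ahead and ship them.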